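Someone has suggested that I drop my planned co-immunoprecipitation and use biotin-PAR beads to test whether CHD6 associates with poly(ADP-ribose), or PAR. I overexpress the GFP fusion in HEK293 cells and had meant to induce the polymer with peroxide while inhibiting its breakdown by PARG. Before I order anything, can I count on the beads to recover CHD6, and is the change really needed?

Yes, the beads recover CHD6, and yes, you should change. In your cells, overexpressed CHD6 strongly suppresses peroxide-induced PAR even under PARG inhibition, so a negative co-immunoprecipitation would be meaningless. Make an NETN extract with protease inhibitors and 5 µM PARG inhibitor. Mix 2 mg with 5 µL of packed, biotin-quenched PAR beads for two hours at 4 °C, wash and blot for GFP. Run biotin-only beads, GFP alone and the known binder CHD4 alongside. Recovery demonstrates association with supplied PAR, leaving direct binding and binding inside cells open. Order the biotin-PAR.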